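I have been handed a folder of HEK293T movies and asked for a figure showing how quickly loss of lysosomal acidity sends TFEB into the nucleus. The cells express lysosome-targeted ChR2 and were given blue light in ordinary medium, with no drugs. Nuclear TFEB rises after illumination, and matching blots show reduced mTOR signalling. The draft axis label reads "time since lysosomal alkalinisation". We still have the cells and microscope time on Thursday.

Before fitting any delay, I need to know which way the pH moved. The label assumes that a proton channel drains acid. With V-ATPase running, however, ChR2 acidifies these lysosomes, and it alkalinises them only when the pump is blocked. Perhaps cation efflux lets the pump work harder, though that is unproven. ChR2 inhibits mTOR and moves TFEB despite that initial acidification, so neither readout rescues the label.

I will load pHrodo Red dextran at 10 µg/ml for six hours, chase for one, and stimulate at 488 nm. Brightening means acidification. A reversal with bafilomycin A1 would implicate the pump.

The requested figure needs new cells, coexpressing the lysosomal chloride pump NpHR3.0 and lysosomal pHluorin. I will stimulate at 594 nm, image with dim 488 nm light, and plot background-subtracted fluorescence over its prestimulation value. It should rise over one to three minutes while illuminated opsin-free controls stay flat. Only then will I time TFEB. Whether NpHR3.0 moves it at all is unsettled, and voltage and chloride changes could contribute.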